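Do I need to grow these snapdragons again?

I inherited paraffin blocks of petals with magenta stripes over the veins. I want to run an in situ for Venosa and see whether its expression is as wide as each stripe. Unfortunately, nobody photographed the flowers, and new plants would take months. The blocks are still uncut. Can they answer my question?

In situ slides pass through fixation, dehydration, embedding and dewaxing, and snapdragon magenta can persist until that last step. Your stripes may therefore still be there. The evidence is only qualitative, so cut a trial section across a vein and inspect it in brightfield with the wax on.

If stripes show, photograph every section before dewaxing. Hybridize, photograph the same fields, and overlay the pairs using distinctive cells. You can then compare both widths in one slice, which a flower photograph never allows. Regrow if the colour is missing or smeared.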